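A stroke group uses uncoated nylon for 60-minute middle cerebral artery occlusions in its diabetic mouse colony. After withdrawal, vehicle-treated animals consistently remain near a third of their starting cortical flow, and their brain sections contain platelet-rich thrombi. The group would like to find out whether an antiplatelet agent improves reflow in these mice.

**1. When does a filament need a collagen coating?**

Coating helps when withdrawal alone restores most perfusion, leaving an antiplatelet agent almost nothing to correct.

**2. Does this colony call for it?**

It does not. The controls already have reproducibly poor reflow together with platelet-rich thrombi, which is the condition that coating is meant to create.

**3. How should the group proceed?**

It should keep its usual filaments, randomize mice to agent or vehicle, and compare flow after withdrawal as a percentage of each animal's preocclusion baseline.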